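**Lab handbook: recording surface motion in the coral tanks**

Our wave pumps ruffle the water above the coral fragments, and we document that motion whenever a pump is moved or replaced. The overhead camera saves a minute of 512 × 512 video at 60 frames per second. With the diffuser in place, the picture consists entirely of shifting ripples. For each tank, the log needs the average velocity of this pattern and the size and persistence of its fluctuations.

1. **Set the KLT tracker to a 129 × 129 window and one pyramid level.** In `vision.PointTracker`, these are `BlockSize` and `NumPyramidLevels`. This is the critical step and is worth the longer run time. With the factory values of 31 and three, points can skip far across the image, probably because one changing ripple passes for another. Skips make fluctuations seem larger and less persistent. A big window takes in a whole group of ripples, and one level keeps the search short. Resist shrinking the window for detail.

2. **Set `MaxBidirectionalError` to 8.** Water changes between frames, so even good points do not retrace their steps exactly. The 0.25-pixel cutoff suitable for solid targets can cost you most of the data.

3. **Find minimum-eigenvalue features in the middle frame of each segment.** Follow them 32 frames ahead and 32 back. Working outward captures more short-lived features. Repeat for many segments to build up complete tracks.

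4. **Preview a few seconds with windows of 31, 65 and 129.** Our settings have only qualitative backing, so play the tracks over the video, look for single-frame velocity spikes and write down the proportion that survive. A smaller window is acceptable only when skips are just as uncommon. Add a level only when the ripples really outpace the points. A rigid synthetic pattern cannot replace this check, because it does not deform.

5. **Take v(t) = x(t+1) − x(t) and remove the mean of all tracks in the recording.** Log that mean, then the variance and autocorrelation of the remainder. Centering tracks individually would manufacture anticorrelation at long delays.

6. **Label the entry as image motion.** It may differ from the flow of the water and omits fine-scale movement. Note also that overlapping windows share information, and that dropping failed tracks tends to reduce variance and kurtosis.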